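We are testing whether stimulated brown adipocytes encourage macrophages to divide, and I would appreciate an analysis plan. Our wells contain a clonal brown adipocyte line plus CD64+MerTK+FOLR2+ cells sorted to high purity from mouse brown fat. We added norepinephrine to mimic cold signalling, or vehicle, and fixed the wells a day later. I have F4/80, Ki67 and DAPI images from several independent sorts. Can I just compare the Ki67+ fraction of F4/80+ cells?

Double-positive cells appear whenever a cell bearing F4/80 is in the cell cycle, so their meaning depends on which F4/80+ populations are present. Whole brown fat from cold mice contains monocyte-derived dendritic cells that share this marker and can inflate apparent macrophage proliferation. Your wells received only an adipocyte line and purified resident macrophages. That source of confusion is absent, and your proposed comparison is appropriate.

1. Segment nuclei with DAPI and assign them to F4/80+ cell outlines, taking care where macrophages overlie adipocytes.

2. Set one nuclear Ki67 threshold from your staining controls and apply it with the treatment labels hidden.

3. Divide Ki67+F4/80+ cells by all F4/80+ cells in each well, and record macrophage density too.

4. Average the replicate wells, then compare norepinephrine with vehicle, paired by independent sort.

If the fraction rises, report increased macrophage cycling in co-culture. To attribute the effect to the adipocytes, also treat macrophages cultured alone, since they can respond to norepinephrine directly.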